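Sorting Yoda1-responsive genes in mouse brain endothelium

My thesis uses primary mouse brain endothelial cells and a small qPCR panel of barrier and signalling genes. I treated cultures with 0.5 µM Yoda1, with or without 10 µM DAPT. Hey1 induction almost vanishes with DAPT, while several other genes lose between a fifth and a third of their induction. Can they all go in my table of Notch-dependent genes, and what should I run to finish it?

Keep the modestly affected genes in an unresolved column. DAPT can take about 30% off Yoda1-evoked calcium entry, which could shrink their induction without any role for Notch. Nearly losing Hey1 is harder to explain that way. Steps 2 and 3 below matter most.

1. Treat cells with vehicle or Yoda1, each combined with vehicle, DAPT or the ADAM10 inhibitor GI254023X at 5 µM. Assay cleaved Notch1 at 30 minutes and RNA at two hours, with Hes1, Hey1 and Dll4 as positive controls. Normalise everything to the shared vehicle group, since inhibitors can push basal cleavage too near background for reliable fold changes.

2. Measure calcium with identical doses and inhibitor timing. Load parallel wells with 2 µM fura-2-AM for one hour, wash for 30 minutes, record 60 seconds of baseline and add Yoda1. Integrate the baseline-subtracted 340/380 ratio over a fixed interval that captures the sustained response. Subtract each treatment's no-Yoda1 control, then calculate fractional loss = 1 − (area with inhibitor / area with vehicle).

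3. See which genes GI254023X affects. It can suppress cleavage with no detectable change in calcium entry, which your traces should confirm. Both proteases cut other substrates, so add Notch1 knockdown and check calcium there too.

4. If DAPT lowers calcium, avoid subtracting one percentage from the other, as transcription need not follow calcium proportionally. You can reduce Yoda1 until its calcium response matches the DAPT condition and compare induction, although this control is unvalidated.

5. List a gene as dependent when calcium-sparing interventions reduce its induction. If only DAPT does so while the others block cleavage, suspect reduced entry.

The 30% figure has narrow support, from human cardiac microvascular cells receiving both drugs together, and the mechanism is unknown. Mouse cells or pre-incubation may behave differently, so rely on your own traces.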